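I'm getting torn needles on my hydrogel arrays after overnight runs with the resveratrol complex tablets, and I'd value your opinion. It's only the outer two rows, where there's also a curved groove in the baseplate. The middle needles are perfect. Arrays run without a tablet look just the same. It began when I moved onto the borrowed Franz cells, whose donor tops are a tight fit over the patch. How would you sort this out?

The borrowed donor tops are almost certainly pinching the arrays. The curved groove looks like the rim's imprint, and as the baseplate swells against it, the outer needles get dragged sideways while anchored in the skin. Identical damage without tablets rules out your resveratrol formulation.

1. Hold a donor top against a damaged array to check that the rim matches the groove.
2. Measure a fully swollen array across its diagonal, and find tops that clear it by 1 to 2 mm all round. Your original ones are ideal if they're available and seal on these bases.
3. If you're stuck with these tops, add a firm silicone or PTFE spacer ring, wider inside and taller than the swollen array, so the clamp loads only the surrounding skin. Check for leaks with dye.
4. Failing that, trim the arrays or cast smaller ones, then resize the tablet and record the new needle count and area.

Confirm the fix overnight with bare arrays, one in the current setup and one with clearance. Centre each and tighten only enough to seal. When dismantling, lift the top straight up so it can't catch the swollen edge.

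I'd repeat any important permeation runs from these cells, since torn needles or a poor seal could have shifted the results either way.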